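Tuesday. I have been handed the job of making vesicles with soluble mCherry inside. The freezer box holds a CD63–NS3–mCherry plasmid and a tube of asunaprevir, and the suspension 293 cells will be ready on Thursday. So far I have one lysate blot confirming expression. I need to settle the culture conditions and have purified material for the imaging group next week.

My instinct is to inhibit NS3 until sorting is done, then wash and warm. But that would leave my mCherry tethered, since isolated vesicles cleave no further, even over three days. So I'll leave asunaprevir out. Cutting seems slow enough that some fusion gets sorted first and releases its cargo inside. Whatever is free at isolation is all I should count on. The evidence covers only Cre, so I'll blot my vesicles beside a small 3 µM asunaprevir control and compare both free/(free + fusion) and free mCherry per particle.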